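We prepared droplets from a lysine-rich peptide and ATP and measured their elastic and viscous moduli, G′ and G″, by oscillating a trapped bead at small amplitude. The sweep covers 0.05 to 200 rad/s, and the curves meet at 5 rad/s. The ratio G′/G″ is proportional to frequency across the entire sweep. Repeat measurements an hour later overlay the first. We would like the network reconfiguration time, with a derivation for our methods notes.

Take the inverse of the crossing frequency and report 0.2 s. The justification follows from how a droplet sheds stress.

Deformation loads temporary contacts between molecules. If the network renews itself at one characteristic rate, 1/τ, the stress per unit step strain decays as G(t) = (η/τ)exp(−t/τ), where η is the viscosity. This is a single Maxwell mode.

An oscillation is a succession of small steps. Adding their decaying responses gives an in-phase and an out-of-phase part:

G′ = ητω²/[1 + (ωτ)²]

G″ = ηω/[1 + (ωτ)²]

Dividing gives G′/G″ = ωτ. At the crossing, ωx, the ratio equals one, so τ = 1/ωx.

That division stops being simple when fast conformational motion adds a second term to each modulus. Once the fast mode's viscosity exceeds roughly a quarter of the slow mode's, 1/ωx can follow the fast motion and be severalfold too short, even with one clean crossing. One must then fit both moduli to two modes and report the slower time.

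Such a mixture leaves a signature. At low frequency, G′/(ωG″) equals the viscosity-weighted mean of the two times, and it drops as the frequency passes the slow relaxation rate. In these droplets, however, G′/G″ is proportional to ω throughout, starting two decades below the crossing. Thus G′/(ωG″) is constant, as the single-mode equations require, and a second mode has nothing to explain.

The usual calculation therefore applies. The frequency is already in rad/s, so no factor of 2π is needed:

τ = 1/(5 rad/s) = 0.2 s.

This rate lies well inside the measured window, and the matching repeats show no sign of aging. Calculate the same quantity for each replicate to obtain an uncertainty. In the methods notes, state that one mode describes the spectrum and that its identification with network reconfiguration is inferred from theory.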